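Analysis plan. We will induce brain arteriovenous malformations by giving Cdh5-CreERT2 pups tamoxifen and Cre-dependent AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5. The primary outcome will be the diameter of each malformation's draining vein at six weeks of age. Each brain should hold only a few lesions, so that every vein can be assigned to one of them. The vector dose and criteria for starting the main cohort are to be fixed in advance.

Dose will follow the required lesion count. We will start at 3×10⁷ genome copies (GC) per pup, which gives about two malformations and survival to adulthood. A standard delivery dose of 6×10¹⁰ GC kills by day 20, and even 1×10⁹ GC produces dozens of lesions and shortens life. Because our lot may behave differently, we will first inject two litters, record deaths and count lesions throughout each brain on day 42, adjusting roughly threefold if needed. Enrolment will begin once most mice survive with one to three lesions.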